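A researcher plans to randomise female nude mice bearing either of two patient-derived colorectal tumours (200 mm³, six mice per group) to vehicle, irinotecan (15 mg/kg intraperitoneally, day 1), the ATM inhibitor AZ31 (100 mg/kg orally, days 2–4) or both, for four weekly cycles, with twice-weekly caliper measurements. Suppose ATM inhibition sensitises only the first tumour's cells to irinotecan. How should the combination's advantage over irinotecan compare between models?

Let's write down what we are comparing. Within each model we take the gap between irinotecan alone and the combination, and then we compare those two gaps. Each tumour has its own controls, so we need to find something besides sensitisation that fails to cancel.

Drug exposure is one candidate. Could mice carrying the second tumour see less AZ31? They share the strain, sex, dose and schedule, and a 200 mm³ tumour is only about 1% of body weight. Absorption and clearance are governed by the host's gut, liver and kidneys. To manufacture a response in one model and none in the other, we would probably need a severalfold, systematic difference in exposure, and nothing here suggests one. Irinotecan might alter AZ31 absorption by injuring the gut, but both combination groups receive the same modest dose. Any such interaction should be similar in both, so it could shift the size of the benefit but is unlikely to create the contrast.

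Baseline response cancels less neatly. If irinotecan alone nearly eliminated the first tumour, we would have little room to see an improvement. At 15 mg/kg once weekly, though, partial control is more likely than eradication, and the irinotecan arm will show us directly. Different growth rates also distort gaps measured in cubic millimetres, so we should compare changes in log volume and use the AZ31-only arms to account for any effect of the inhibitor itself.

We therefore expect the combination's advantage to be larger in the first model, with slower growth or regression relative to irinotecan alone and curves that separate over successive cycles. In the second, the combination should track irinotecan closely, provided AZ31 alone does little. We would test this as a model-by-treatment interaction. The premise gives us the direction of the difference, though not its size.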